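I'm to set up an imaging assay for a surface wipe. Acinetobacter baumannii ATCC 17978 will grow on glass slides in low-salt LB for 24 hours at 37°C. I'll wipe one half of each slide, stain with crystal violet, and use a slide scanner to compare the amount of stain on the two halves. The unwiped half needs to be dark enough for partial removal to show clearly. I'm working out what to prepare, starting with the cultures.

Ordinarily I would take a starter off the shaker and trust the OD adjustment to standardize it, but that would give away much of my signal. This strain lays down substantially more biofilm on glass by 24 hours when the starter has stood still, even at the same inoculum density. The scanner still measures stained biomass on glass, so the same applies here. Pairing the halves makes the comparison fair, but it cannot darken a faint control.

I'll leave the LB starter unshaken for 24 hours at 37°C, then dilute it straight to OD600 0.05 in low-salt LB. For 100 mL, the starter volume in mL is 5 divided by its OD600. I'll stand the slides upright and divide them lengthwise, so that both halves span the same depths.

After growth and wiping, I'll dry, stain, wash and scan at fixed settings, subtracting a sterile slide's background. Every batch will begin with a static starter of the same age, in the same vessel and volume, mixed the same way before dilution.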